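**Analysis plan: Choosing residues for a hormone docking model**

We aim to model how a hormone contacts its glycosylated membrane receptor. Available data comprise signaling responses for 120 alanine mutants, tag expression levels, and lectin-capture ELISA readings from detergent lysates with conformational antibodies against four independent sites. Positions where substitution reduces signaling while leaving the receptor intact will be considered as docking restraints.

Lysate binding alone could pass structurally impaired mutants, turning folding defects into false hormone contacts. We will therefore retest every candidate that passes ELISA by flow cytometry of fixed, permeabilized cells.

Both assays will be run in their linear ranges and scored as 100 × (mutant − mock)/(wild type − mock). We will exclude mutants expressing below 40% and flag those with all conformational antibodies below 50%. Only candidates unflagged in both formats will supply restraints. Because the frequency of disagreement is poorly known, we will report reproducible format-dependent mutants separately and examine their surface delivery.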